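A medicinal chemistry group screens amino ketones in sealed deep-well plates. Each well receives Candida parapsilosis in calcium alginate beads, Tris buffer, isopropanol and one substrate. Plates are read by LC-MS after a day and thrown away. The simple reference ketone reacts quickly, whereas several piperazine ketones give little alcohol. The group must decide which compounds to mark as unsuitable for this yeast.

**1. What should be tried before rejecting the slow compounds?**

They should be rescreened with zinc-gelled beads, which can convert sluggish ketones much further, amines included. The reference well cannot reveal this, because easy ketones finish similarly with either ion.

**2. How are the paired wells prepared?**

Combine cooled alginate (0.8 g in 40 mL water, dissolved at 50 °C) with lyophilized yeast (4 g in 20 mL), stirring for one hour. Form 1.5–2 mm beads in chilled 2% w/v zinc chloride or calcium chloride. After 12 hours, rinse three times with 50 mM Tris (pH 7.5). Give each well 0.3 g beads per mL of 25 mM Tris (pH 7.0), 10 mM ketone and 4% v/v isopropanol. Shake at 30 °C, read at 2, 4, 8 and 24 hours, and check the enantiomeric excess of hits.

**3. Does zinc's toxicity rule it out?**

No, because regeneration from isopropanol may not need living cells. Zinc beads fall behind on repeated reuse, and these are used once. Support comes from only one strain, so let the paired wells decide.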